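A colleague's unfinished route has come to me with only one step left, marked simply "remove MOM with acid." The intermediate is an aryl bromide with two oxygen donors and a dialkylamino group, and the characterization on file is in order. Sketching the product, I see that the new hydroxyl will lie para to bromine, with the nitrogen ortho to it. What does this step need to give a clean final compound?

The acid's counterion matters most. Such an activated ring seems to surrender bromine reversibly, so HCl could leave me with both dehalogenated and chlorinated material. Bromide offers only the original halogen to put back. My choice is therefore HBr, from about 4 equivalents of acetyl bromide added slowly at −60 °C to a 0.1 M solution in dry methanol. After half an hour cold and roughly 12 hours at ambient temperature, evaporation should leave the hydrobromide. Since the method's scope is uncertain, I'll first verify bromine retention by LC-MS on a small run.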